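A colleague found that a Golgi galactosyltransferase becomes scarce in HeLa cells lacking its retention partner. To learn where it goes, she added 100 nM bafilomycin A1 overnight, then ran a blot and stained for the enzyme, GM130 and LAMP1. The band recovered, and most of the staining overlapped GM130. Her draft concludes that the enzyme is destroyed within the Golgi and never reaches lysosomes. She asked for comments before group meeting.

The conclusion does not follow. Bafilomycin also inhibits acidification of the Golgi, and long treatment can hold a protein there that would otherwise reach lysosomes. This exit block is inferred from localization and varies between cell lines, so she needs to examine delivery without the drug.

She should feed wild-type and knockout cells dextran-coated magnetite for 24 hours and chase for 24 hours. One set of each stays untreated, while another receives E64d, leupeptin and pepstatin A for the final 24 hours. After homogenizing without detergent, she can capture lysosomes from the postnuclear supernatant on a magnetic column and check for Golgi and endoplasmic reticulum contamination.

The fractions need long blot exposures that include the small fragments, with signals normalized to LAMP1. More enzyme and fragments in knockout lysosomes would support delivery, even where staining shows nothing. Both sets matter, because digestion can push untreated knockout signal below wild-type levels. She should also stain both sets and look for a lysosomal increase with inhibitors. If none appears, the destination remains unresolved.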